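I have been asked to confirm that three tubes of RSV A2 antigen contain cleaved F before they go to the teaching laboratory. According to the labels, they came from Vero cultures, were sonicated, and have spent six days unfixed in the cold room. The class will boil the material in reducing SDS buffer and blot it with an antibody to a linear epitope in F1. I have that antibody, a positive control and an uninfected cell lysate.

The obvious first move is to run the same Western blot that the students will run. Is there any reason to do more?

I would worry about these tubes if anyone needed prefusion F. Sonication can deplete it, and after six days in the cold I would expect almost none. That job would call for gently harvested virus, used immediately or fixed fresh at an intermediate formaldehyde concentration. But the class will denature everything, and the antibody reads a linear epitope. The starting conformation is irrelevant, and crosslinking would only complicate the bands.

So I will go ahead with the blot. Following our normal containment rules, I will heat equal amounts in reducing SDS buffer and run them beside a ladder and both controls. Then I will transfer, block, probe and develop. I am looking for F1 near 50 kDa, with no matching band in the uninfected lane. Any uncleaved precursor should run near 70 kDa. If the controls behave and F1 is clear, I will approve the tubes.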